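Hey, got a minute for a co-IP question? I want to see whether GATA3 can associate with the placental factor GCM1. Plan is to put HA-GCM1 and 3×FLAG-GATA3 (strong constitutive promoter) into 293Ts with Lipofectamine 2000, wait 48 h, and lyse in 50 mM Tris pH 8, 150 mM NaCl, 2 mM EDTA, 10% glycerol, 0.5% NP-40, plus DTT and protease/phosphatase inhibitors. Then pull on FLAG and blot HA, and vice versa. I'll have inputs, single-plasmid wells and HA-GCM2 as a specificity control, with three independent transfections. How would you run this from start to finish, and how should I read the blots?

My first thought is abundance. Roughly a million copies in a one-picolitre nucleus is around micromolar, perhaps ten to a hundred times natural levels, which could favour weak binding. But lysis dilutes that a hundredfold or more, and washing removes short-lived complexes. You're also asking whether they can associate, so overexpression limits the claim without undermining the test.

Both proteins bind DNA, so I wonder about bridging. Most chromatin should pellet in this buffer, but I'd check one aliquot with about 50 μg/ml ethidium bromide. Benzonase would need magnesium in excess of your 2 mM EDTA.

I also notice that both tagged proteins run at roughly 50 to 55 kDa, beside IgG heavy chain. Micrograms of antibody could obscure nanograms of partner, so I'd use covalently coupled beads and directly HRP-conjugated tag antibodies. Your single-plasmid lanes will expose any remaining background.

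I'd transfect 6 cm dishes with about 2 μg of each plasmid, balancing singles with empty vector. At 48 hours, I'd lyse in 500 μl on ice for 30 minutes, keeping DTT at or below 1 mM, spin hard for 15 minutes and save 5% as input. I'd split the rest between FLAG and HA beads, rotate for two to four hours at 4 °C, wash four times in lysis buffer, elute with tag peptide or sample buffer, and blot for both tags.

I'd first confirm comparable inputs and bait recovery. A partner band present only after cotransfection, in both directions and across the three experiments, supports association, even at around 1% recovery. Absent GCM2 binding at comparable expression supports selectivity, whereas binding could reflect a shared domain. A one-way result is weaker but may reflect tag accessibility. Your plan should answer whether they can associate, while direct binding would need purified proteins and placental relevance would need endogenous co-IP in trophoblasts.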